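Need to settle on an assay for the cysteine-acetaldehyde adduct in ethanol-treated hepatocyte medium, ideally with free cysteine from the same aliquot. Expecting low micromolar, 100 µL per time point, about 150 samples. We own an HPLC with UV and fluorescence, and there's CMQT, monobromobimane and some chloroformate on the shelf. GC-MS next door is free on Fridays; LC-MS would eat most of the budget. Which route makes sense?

I'd use chloroformate derivatization and the Friday GC-MS. The adduct, 2-methylthiazolidine-4-carboxylic acid, reverts to cysteine and acetaldehyde, and chloroformate locks its ring while capping free cysteine in the same step. CMQT and bromobimane can pull the adduct apart and count it as cysteine.

Derivatize at collection. As a starting point, mix 100 µL medium with internal standard (norvaline, plus labelled cysteine if affordable) and 80 µL propanol/pyridine (4:1). Add two 10 µL portions of ethyl or propyl chloroformate, vortexing and venting each time. Extract into 100 µL chloroform, dry over sodium sulfate and freeze. Skip reduction, which would add the medium's cystine to your result.

Use splitless injection on a 5% phenyl column, roughly 80 to 280 °C, with selected ion monitoring, summing the adduct's diastereomers if they separate. Calibrate each analyte separately in medium over 0.5 to 50 µM, extending higher for cysteine as needed. Allow about eight Fridays, fewer with overnight runs.

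First check sensitivity at 1 µM, a week's extract storage, and whether adduct alone yields cysteine. Include cell-free medium with ethanol, and keep tubes capped because acetaldehyde escapes readily.

If only cysteine proves troublesome, measure it in a 10 µL split by brief bromobimane labelling, checking for adduct breakdown. Save LC-MS for inadequate adduct sensitivity.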